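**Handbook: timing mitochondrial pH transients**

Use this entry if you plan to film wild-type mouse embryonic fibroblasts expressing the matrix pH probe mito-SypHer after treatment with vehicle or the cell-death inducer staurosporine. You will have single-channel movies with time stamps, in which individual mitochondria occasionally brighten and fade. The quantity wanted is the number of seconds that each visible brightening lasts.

1. Measure each flash's width at half its height above baseline. SypHer suffices, because only visible flashes are being timed.
2. Keep the single-channel setup. Staurosporine lowers the share of depolarizations with a detectable flash in these fibroblasts, and knocking out the fusion protein OPA1 nearly eliminates flashes. Labs' results vary, so counting depolarizations calls for checking with a potential dye, but your question involves no such count.
3. Summarize by cell so that busy cells don't dominate, and report the result as duration of visible flashes.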